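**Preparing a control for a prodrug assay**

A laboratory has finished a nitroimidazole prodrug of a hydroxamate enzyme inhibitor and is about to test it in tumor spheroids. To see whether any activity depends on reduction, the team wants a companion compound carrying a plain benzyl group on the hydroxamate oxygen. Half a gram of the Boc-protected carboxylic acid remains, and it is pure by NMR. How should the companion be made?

Couple the acid directly to O-benzylhydroxylamine with PyBOP and triethylamine in THF, expecting about 60–90%, and then deprotect. The reagent already contains the required carbon–oxygen bond, so the attachment site is assured.

A different order is needed for the 1-methyl-2-nitroimidazol-5-ylmethyl group, because its hydroxylamine is unstable. That mask is installed by treating the protected hydroxamic acid with sodium hydride and the corresponding chloride in cold DMF. The control, however, carries benzyl, whose hydroxylamine is well behaved, so routine coupling is the right choice.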